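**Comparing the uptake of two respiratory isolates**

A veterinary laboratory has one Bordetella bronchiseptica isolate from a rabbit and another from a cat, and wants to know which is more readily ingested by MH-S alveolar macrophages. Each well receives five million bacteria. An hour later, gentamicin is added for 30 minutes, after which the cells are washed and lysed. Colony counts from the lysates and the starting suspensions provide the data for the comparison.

Begin with 1 mg/mL gentamicin. The 100 µg/mL customary for enteric bacteria may leave enough external survivors to swamp an internal population of only about 500. Because the higher dose is not established across isolates, treat each full inoculum in cell-free medium with 0.25 to 2 mg/mL for 30 minutes, wash, and plate all of it. Select the lowest concentration that reliably leaves nothing growing. Infect without centrifugation, which accelerates cytotoxic injury and admits antibiotic into the macrophages. Finally, compare the isolates by lysate count as a percentage of input.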